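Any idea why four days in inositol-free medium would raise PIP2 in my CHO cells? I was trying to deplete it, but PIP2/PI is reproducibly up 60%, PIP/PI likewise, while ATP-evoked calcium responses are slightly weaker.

Most likely PI has fallen, rather than PIP2 having risen. Inositol starvation drains PI first, while cells tend to defend their much smaller PIP and PIP2 pools. A fall in PI of about 38%, with the other two unchanged, would raise both ratios by 60%. PIP2 could even be slightly down, which would fit the calcium result, although receptor levels or store loading could also explain that.

Go back to your existing data and express PI, PIP and PIP2 separately, each corrected with its internal standard, per unit protein, cell number or total phospholipid. PC plus PE is a useful cross-check if you measured them. These denominators can be noisier than PI, so if the confidence interval spans both no change and a meaningful PIP2 loss, call the result undetermined. Next time, include the same medium supplemented with about 100 µM myo-inositol, plus a 24 hour add-back, which should restore PI and the ratios. Only if PIP2 is still up against an independent denominator would I pursue altered kinase or phosphatase activity.

For stronger depletion, use dialyzed serum, since ordinary serum supplies inositol, and combine 10 mM LiCl with agonist stimulation to consume PIP2 while blocking recycling. That will lower PI further too. If you want to test PIP2 specifically, rapamycin-induced recruitment of a 5-phosphatase to the plasma membrane is much cleaner and works within a minute or so, which you can verify with a PLCδ1 PH domain reporter.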